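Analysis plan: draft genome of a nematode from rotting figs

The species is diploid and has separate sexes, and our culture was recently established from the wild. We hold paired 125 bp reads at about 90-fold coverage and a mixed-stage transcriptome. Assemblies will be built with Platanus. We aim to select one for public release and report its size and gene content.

Mapping the reads back to every candidate will decide the selection. After duplicate removal and variant calling, we will record depth and SNPs per assembled base. We will favor a contiguous candidate agreeing with the haploid size, coverage, and heterozygosity estimated from the raw k-mer spectrum.

Overlong candidates with depressed depth and heterozygosity will be rejected. Choosing the largest would be unsafe, because at around 1% heterozygosity or higher, shattering can add about 50% in redundant pieces while true sequence disappears.

Candidates will span k-mer steps of 1, 2, and 3, as failure can be sudden and safe settings are poorly established. Length will be reported at 200 bp and 1 kb cutoffs. A steep drop will prompt reassembly, since filtering only conceals the fault.

We will also count gene predictions unsupported by transcripts or proteins. Gene family regions that are shorter, deeper, and more heterozygous than in our best assembly will be flagged as possibly collapsed. Functional enrichment between candidates, at a shared 1 kb cutoff with false-discovery correction, will be treated as technical.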